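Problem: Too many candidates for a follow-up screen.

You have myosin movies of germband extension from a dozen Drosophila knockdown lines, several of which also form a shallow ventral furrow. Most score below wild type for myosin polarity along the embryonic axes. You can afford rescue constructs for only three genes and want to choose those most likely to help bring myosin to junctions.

Rescore before shortlisting. A weak furrow pulls less, which can leave normally enriched junctions tilted and depress axis-based scores. Fit I(θ) = m + a·cos2θ + b·sin2θ to junction intensity versus angle in each cell. Compute A = √(a² + b²), and only then average within embryos. Favour lines with reduced A or dA/dt at matched stages. Tabulate direction, ½·atan2(b, a), separately, and treat lines altered only in direction as alignment candidates. Reports conflict on whether pulling itself adds myosin, so check an unrelated furrow mutant too.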